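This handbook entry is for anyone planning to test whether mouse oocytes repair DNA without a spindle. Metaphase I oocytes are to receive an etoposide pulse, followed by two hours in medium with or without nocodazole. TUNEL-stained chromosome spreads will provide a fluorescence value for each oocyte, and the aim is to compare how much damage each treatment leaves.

1. Collect undamaged, freshly damaged and recovered oocytes in both media, so each has its own baseline and starting damage.
2. Reserve some of every group for comet assays. Nocodazole deepens the fall in TUNEL during recovery while substantial damage stays behind.
3. Run the comets even when drug-only and immediate TUNEL controls look right, because neither exposes this drop.
4. Calculate (recovered − undamaged)/(freshly damaged − undamaged) per replicate to obtain the fraction remaining.
5. Rank the treatments by their comet fractions, taking the smaller as better repair.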